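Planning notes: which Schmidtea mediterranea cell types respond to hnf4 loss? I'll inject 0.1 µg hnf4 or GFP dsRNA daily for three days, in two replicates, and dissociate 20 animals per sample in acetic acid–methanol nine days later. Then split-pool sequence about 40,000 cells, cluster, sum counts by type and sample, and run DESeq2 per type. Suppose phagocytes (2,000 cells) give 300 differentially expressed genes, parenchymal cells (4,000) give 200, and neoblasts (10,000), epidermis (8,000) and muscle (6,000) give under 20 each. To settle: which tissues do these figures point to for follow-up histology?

The number of differentially expressed genes depends on statistical power as well as on the size of the response. Larger clusters give higher summed counts, so could this ranking just reflect abundance? If so, neoblasts, epidermis and muscle should lead. Instead, they give under 20 genes each, while phagocytes give 300 from a fifth as many cells as the neoblasts. Parenchymal cells give 200 from the second smallest cluster. Cell number works against the observed pattern, so downsampling to equal numbers isn't needed to choose tissues.

Split across four samples, there are roughly 500 phagocytes and 1,000 parenchymal cells per sample, enough for useful summed profiles. Every type has the same two replicates per condition. That design will miss subtle changes, so the three quiet types may have small responses, but a gap of more than tenfold is ample for setting priorities.

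The phagocyte result also fits the biology, since hnf4 is a gut transcription factor in planarians. The parenchymal response could be direct or secondary to gut dysfunction, and it merits a look either way.

Follow-up histology should focus on the intestine, particularly its phagocytes, and then the parenchyma. Compare hnf4 and GFP RNAi animals at the same nine-day time point, examining gut branch integrity and the number and distribution of cells carrying phagocyte and parenchymal markers.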